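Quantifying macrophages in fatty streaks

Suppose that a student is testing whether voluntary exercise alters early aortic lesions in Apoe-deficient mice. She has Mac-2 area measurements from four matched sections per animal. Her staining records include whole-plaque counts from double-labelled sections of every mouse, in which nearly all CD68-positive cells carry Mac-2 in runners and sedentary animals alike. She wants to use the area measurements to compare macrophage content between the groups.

Mac-2 reveals only those macrophages that express galectin-3, so it tracks the total when their share is high and alike in the groups compared. Trouble arises when the share shifts, as it does downwards with plaque progression and upwards with statins or cholesterol withdrawal. A broader marker such as CD68 must then supply the total. Here, the student's own counts show almost complete labelling in both groups, and she can proceed as planned.

She should outline each lesion, apply one threshold throughout, and express the stained area both in absolute terms and as a percentage of the lesion. Averaging the four sections gives a single observation for each animal. She can then estimate the difference between runners and sedentary mice, with its uncertainty, and read it as a difference in macrophage content. No correction is needed, since the ratio of the two labelled fractions is close to one.

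Her report should name the marker and include the double-labelling counts, which justify its use at this stage and arterial site.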